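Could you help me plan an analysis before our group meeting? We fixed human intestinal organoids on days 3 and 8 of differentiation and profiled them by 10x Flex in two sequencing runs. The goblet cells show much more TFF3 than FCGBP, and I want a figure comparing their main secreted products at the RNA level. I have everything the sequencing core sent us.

First, find out which probes carry those totals. Even an abundant gene can depend on one probe, with its partners over a hundred times weaker, making it look low beside other genes.

Load the raw probe-by-barcode files, select real cells, and combine both days. Take each probe's mean with zeros included, and plot its share of its gene's total. Then try keeping only probes with at least a fifth of their gene's top mean, using one list for both runs. Average those per cell and normalize. Show the default figure alongside, since filtering is not known to be more accurate.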